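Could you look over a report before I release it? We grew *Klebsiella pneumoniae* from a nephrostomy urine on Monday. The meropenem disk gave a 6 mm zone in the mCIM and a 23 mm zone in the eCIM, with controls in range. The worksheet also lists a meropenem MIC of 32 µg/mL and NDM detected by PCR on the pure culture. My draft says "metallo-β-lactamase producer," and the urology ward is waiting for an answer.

Release it as drafted. This pair of tests can mislead when a susceptible isolate has only a weak serine enzyme, because the heavy suspension exhausts the disk and EDTA may suppress the cells. A positive eCIM with low MICs or no identified gene therefore needs inhibitor tests or sequencing before anyone accepts or dismisses it.

Your isolate is meropenem resistant and carries NDM, so both resistance and genotype agree with the 17 mm increase. No further confirmation is needed. Name NDM in the report, notify infection prevention, and have the ward apply its usual precautions.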